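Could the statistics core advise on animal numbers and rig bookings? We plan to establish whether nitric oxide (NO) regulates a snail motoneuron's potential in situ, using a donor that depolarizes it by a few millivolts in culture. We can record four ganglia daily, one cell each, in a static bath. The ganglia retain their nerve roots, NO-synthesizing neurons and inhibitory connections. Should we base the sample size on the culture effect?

That calculation assumes your baseline lacks the treatment, although the sample can produce it. An input that is already abundant shows little effect when topped up, however important it is. Serum may play this trick in drug assays, possibly supplying an enzyme's lipid product and so disguising how much the enzyme matters.

Your ganglion would be the serum. The true donor effect could be near zero, and more snails would merely make you more confident in wrongly dismissing NO.

Intact tissue can already have saturated its NO response, so schedule a test of that before any work on inhibitory connections. Each day, incubate two ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole and two in vehicle, allowing one to two hours and staggering the starts. Apply the culture dose to all four. Published evidence is thin, so use this pilot's variability to size the main experiment, with the difference in donor response between groups as its outcome.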